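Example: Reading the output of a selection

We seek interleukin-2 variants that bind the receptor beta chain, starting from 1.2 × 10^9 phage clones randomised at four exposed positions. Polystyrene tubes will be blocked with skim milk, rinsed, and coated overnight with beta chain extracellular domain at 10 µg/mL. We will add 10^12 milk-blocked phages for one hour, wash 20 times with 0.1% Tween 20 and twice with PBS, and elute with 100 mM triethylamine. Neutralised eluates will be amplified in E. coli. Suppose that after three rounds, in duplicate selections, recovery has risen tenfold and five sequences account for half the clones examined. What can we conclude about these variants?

Enrichment tells us that some clones are favoured, so we must ask what surface they met. Passive coating needs bare polystyrene, but these tubes were blocked first. Milk proteins will already occupy the binding sites and will survive rinsing, so little beta chain will adsorb. We have mostly been panning on milk-coated plastic.

This makes generally sticky variants a serious explanation. Pre-blocking the phages and washing with Tween reduce background, but with little receptor present, specific binders have little advantage over whatever clings to the tube or amplifies fastest. Such clones can readily raise recovery tenfold and dominate the pool. Agreement between duplicates does not help, because both share the same fault.

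We cannot conclude that the five variants bind the beta chain, and they are probably background binders or fast growers. We should repeat the selection from the original library, coating first and blocking afterwards, confirm the coating with an antibody, and compare recovered clones on receptor, milk alone and an unrelated protein.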